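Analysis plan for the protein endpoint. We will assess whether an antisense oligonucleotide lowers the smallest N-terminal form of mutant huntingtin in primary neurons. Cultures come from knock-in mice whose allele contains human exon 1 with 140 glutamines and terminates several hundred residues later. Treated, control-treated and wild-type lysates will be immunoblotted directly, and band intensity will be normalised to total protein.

Soluble fragment and any aggregates will be detected with mEM48 on nitrocellulose. At endogenous abundance, 1C2 may fail to recognise the fragment and PVDF may fail to retain it, leaving no baseline against which to measure lowering.

We will quantify the band that comigrates with a repeat-matched exon 1 standard and is absent from wild type. Despite the longer coding sequence, its expected position is approximately 50 kDa on our Tris-glycine gradients, versus potentially 100 kDa on Tris-acetate. Because results differ among laboratories, the analyst must first verify detection in control-treated cultures.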